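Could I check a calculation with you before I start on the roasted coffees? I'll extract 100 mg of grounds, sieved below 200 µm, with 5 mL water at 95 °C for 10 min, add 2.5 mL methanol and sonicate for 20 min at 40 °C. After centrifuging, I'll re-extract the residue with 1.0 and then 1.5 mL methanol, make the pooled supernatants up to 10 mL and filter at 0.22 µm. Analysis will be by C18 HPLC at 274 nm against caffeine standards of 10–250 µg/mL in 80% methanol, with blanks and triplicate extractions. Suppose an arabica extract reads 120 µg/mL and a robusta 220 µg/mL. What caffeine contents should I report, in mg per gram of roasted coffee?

Pure standards will work provided you recover the caffeine and measure its peak cleanly. It dissolves readily in hot water and aqueous methanol, and with fine grounds and two re-extractions, little should remain in the residue or stick to the filter. Could other coffee components distort the signal? Caffeine is abundant, C18 normally separates it from the chlorogenic acids and trigonelline, and UV detection doesn't suffer ion suppression, so I'd expect errors of a few percent at most.

Both readings are within your calibration range. In 10 mL they represent 1.2 and 2.2 mg, each from 0.100 g. Report 12 mg/g for the arabica and 22 mg/g for the robusta.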